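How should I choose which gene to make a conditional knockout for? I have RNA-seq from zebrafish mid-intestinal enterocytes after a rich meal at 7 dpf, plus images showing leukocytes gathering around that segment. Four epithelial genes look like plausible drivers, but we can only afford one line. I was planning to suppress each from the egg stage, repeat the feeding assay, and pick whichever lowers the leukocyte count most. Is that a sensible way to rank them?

Your counts arise from what the enterocytes do on day seven, so they reflect the protein present that day. If you suppress the genes by injecting eggs with morpholinos, the effect will have mostly faded, and your best candidate could rank last.

Put ordinary morpholino in the larvae's water instead. People expect it to stay outside cells or in endosomes, but the specialized mid-intestinal enterocytes sample the lumen by pinocytosis, and enough reaches the RNA to alter a response. You can skip gavage and delivery conjugates.

1. At 6 dpf, divide siblings among the four targeting oligos and matched controls, each at 20 µM (20 nmol per ml).
2. After 24 hours, give the meal, leaving the oligo in until you score. Long-lived proteins need about 48 hours of exposure.
3. Check delivery with a fluorescein-tagged oligo. It should label the segment that stains for horseradish peroxidase after two hours at 10 mg/ml. By flow cytometry, look for it in cytokeratin-positive cells and not in macrophages or neutrophils.
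4. Quantify each knockdown in the cells that took it up, as other tissue will swamp the difference. For splice blockers, sort fluorescein-positive cells from 50–100 dissected guts and run quantitative RT-PCR against tagged-control cells. For translation blockers, assay protein.
5. Include a positive control by giving GFP larvae untagged anti-GFP oligo for 48 hours. Look for partial dimming in that segment.
6. Count leukocytes there, and retest hits with an independent oligo and several doses, including 20 µM. Mix fluorescent microspheres into the food to rule out altered eating or transit.

Build your line for a gene whose effect is dose-dependent and holds with both oligos. Don't rank on effect size alone, because knockdown is incomplete and will vary among targets. A negative candidate may simply retain enough protein. The technique also has little validation behind it, so do step 4 before committing the money.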